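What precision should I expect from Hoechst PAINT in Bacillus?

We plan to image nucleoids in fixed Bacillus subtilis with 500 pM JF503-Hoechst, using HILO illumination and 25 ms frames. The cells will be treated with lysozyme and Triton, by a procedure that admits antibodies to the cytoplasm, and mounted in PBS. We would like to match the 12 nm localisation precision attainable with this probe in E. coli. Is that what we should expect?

Best answer. Most people would worry about the thick wall, but a preparation that admits antibodies should admit this much smaller probe.

I would look at the fact that you are borrowing a performance figure while treating the liquid as interchangeable. Even when blinking comes entirely from binding, the solution can affect how much light each bound molecule gives. The reason is probably a change in the dye's local environment, though that is unproven. Fewer photons mean a less certain position.

Your borrowed figure is 12 nm, and your liquid is PBS. In fixed E. coli, PBS gives about 18 nm. I suspect that you will fall short too, and might wrongly blame the organism, but the size of any difference in Bacillus has to be measured.

The 12 nm goes with 100 mM Tris, 100 mM MEA (cysteamine) and 10 mM NaCl. The probe needs no switching buffer, but is brighter in this one, and its binding times in E. coli stay similar, so the thiol's reputation for causing dark states is no reason to skip it. Prepare the whole recipe fresh, bringing it to pH 8.0 once the MEA is in. Image one field in PBS, wash at least three times, and repeat in the new buffer with the same probe concentration and settings. Compare unmerged localisations. If the benefit carries over, you should see more photons per frame and better nearest-neighbour precision without shorter events, and should use that buffer throughout.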